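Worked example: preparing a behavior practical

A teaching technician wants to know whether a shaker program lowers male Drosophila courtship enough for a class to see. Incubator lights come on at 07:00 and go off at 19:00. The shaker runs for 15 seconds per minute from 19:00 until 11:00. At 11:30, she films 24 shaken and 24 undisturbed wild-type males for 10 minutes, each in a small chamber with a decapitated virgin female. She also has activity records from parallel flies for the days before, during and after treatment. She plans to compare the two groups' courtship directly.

Begin by converting the shaker's hours to zeitgeber time, counted from lights-on, because the schedule largely decides whether there will be a deficit to see. Shaking confined to the 12-hour night, ZT12-ZT0, leaves morning courtship close to normal and can make sleep loss seem harmless. Here, 19:00 to 11:00 is ZT12-ZT4, a full 16 hours. That is long enough to expect severe impairment, so her planned comparison can go ahead unchanged.

First, score the videos without knowing the treatment. For each male, divide the seconds spent courting by the 600 seconds observed. Keep males that never court in the data as zeros.

Second, plot every score and compare the groups. A Mann-Whitney test is a reasonable choice, since scores often pile up near the ends of the scale. Report the size of the difference and its uncertainty as well. Both groups were filmed at 11:30, so time of day is already matched.

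Third, inspect walking. Some slowing is expected after this treatment, but the males should still move around the chamber.

Fourth, use the parallel records to check the apparatus. Calculate sleep lost during shaking and extra sleep afterward, each against the corresponding hours before treatment. Rebound provides the evidence that sleep need rose.

If shaken males court clearly less, she can adopt the program and state that it lowers courtship at this test time. Her run also serves as a local pilot, which is useful because these schedules have been checked under few conditions.

Her question concerns the program as a whole, so two groups are enough. Attributing the effect specifically to sleep loss would be a further question, addressed by giving the same total shaking from 03:00 to 11:00 at 30 seconds per minute.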